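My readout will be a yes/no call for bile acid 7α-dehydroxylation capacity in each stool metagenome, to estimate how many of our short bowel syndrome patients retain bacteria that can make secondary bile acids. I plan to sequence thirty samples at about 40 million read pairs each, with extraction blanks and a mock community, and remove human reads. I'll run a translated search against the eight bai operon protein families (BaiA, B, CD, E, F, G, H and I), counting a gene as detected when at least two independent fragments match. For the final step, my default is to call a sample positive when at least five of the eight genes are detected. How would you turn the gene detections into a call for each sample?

The blanks and mock community address contamination and gross processing failures. Depth seems adequate for a qualified negative: if most reads survive human filtering, an organism with a 4 Mb genome at 0.1% of the DNA would contribute about five fragments to a 500-base gene. Detection becomes unreliable well below that, or when human DNA dominates.

The two-fragment requirement protects against stray matches, and five of eight tolerates missed genes. Both assume, however, that a match indicates the pathway. A translated search finds divergent bai genes, but it also recruits relatives with other functions. BaiA is a short-chain dehydrogenase, BaiB a CoA ligase, BaiF a CoA transferase, BaiG a major facilitator transporter, and BaiCD and BaiH belong to a widespread flavin oxidoreductase family. Six of the eight therefore have relatives in bacteria that cannot 7α-dehydroxylate, and the five required hits need not come from one organism.

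That matters in short bowel syndrome, where lactobacilli and Enterobacteriaceae often dominate and the relevant anaerobes may be depleted. E. coli alone encodes relatives of most of those six. At this depth, even slight cross-matching could supply two fragments per family, so the default risks calling patients positive who have lost the pathway. Clean blanks would not expose this.

Requiring all eight would sacrifice true carriers, since baiI is short, dispensable and not universally present. The identity of the genes is more informative than their number. BaiE performs the defining dehydration and is the strongest anchor, yet the default allows a positive without it. It too has structural relatives, so it needs specific assignment and support from the rest of the operon. Its short length will cost some sensitivity, which the reporting should reflect.

I would call a sample positive only when baiE and at least four other bai genes are detected, counting only fragments that match Bai proteins from established 7α-dehydroxylators clearly better than non-bai relatives included in the same search. Report samples with specific hits that fall short of this rule as indeterminate, and the remainder as not detected at their nonhuman read depth.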